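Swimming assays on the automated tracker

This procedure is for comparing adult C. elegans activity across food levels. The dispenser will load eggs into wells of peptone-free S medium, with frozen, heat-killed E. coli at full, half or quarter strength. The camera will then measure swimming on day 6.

Load every well at a proven full strength, and postpone the dilutions until adulthood.

1. Rear larvae undiluted. By bench experience, though no formal titration backs it, even halving heat-killed food can trigger dauer arrest. Live food is far more forgiving.
2. Permit larval dilution only where that batch has yielded adults at that strength in triplicate test wells. Otherwise the camera could be tracking dauers.
3. Verify adulthood near 72 hours at 20°C, because adults cannot enter dauer.
4. Wash off the old food and dispense all three strengths, using full strength as the control.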